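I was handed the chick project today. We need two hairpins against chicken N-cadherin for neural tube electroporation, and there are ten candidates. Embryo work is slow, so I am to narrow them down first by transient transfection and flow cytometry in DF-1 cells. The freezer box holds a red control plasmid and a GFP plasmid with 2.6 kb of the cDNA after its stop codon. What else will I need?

Ordinarily I would run all ten against that plasmid, but so long an insert can make good hairpins seem mediocre, especially those binding far from GFP. I might throw away my best one. So I need more reporters, each with a 400–650 bp sense piece right behind the stop codon. I will pair each hairpin with its own piece and compare its green-to-red ratio with that piece's empty-vector well. I don't know how strong the bias is in chicken cells, so I will also check my favourites against the endogenous message.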